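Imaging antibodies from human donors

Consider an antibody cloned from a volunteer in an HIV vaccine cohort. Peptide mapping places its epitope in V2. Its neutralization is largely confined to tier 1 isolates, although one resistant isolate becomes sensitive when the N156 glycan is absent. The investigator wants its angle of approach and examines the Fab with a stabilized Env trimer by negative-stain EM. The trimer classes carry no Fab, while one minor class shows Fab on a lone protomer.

Such images suggest trimer destruction, but an inaccessible epitope gives the same picture. Neighboring protomers block parts of V2 that become exposed in the assembled, occluded-open state. Collecting more images of closed trimers will not reveal these surfaces.

When N156 loss improves neutralization, try removing this apex-stabilizing glycan from the imaging antigen. Bound trimers may go from undetectable to obvious. First dock the Fab-protomer reconstruction onto both conformations, where clashes in only the closed state support proceeding. Then introduce N156Q, preserving N160 and all other stabilizing changes.

Certain N156 mutants lose PGT145 recognition and yield more non-native particles. Binding must therefore be checked before PGT145 purification, with 2G12 an alternative for Envs that bind it. After size exclusion, verify intact trimers by EM, and only then add Fab.

The resulting map should reproduce the epitope and angle seen on the protomer. Parent with Fab tests the glycan's contribution, and unliganded mutant tests for spontaneous opening.

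The approach rests on sparse, low-resolution macaque data and may require another strain. It is unsuitable for canonical apex broadly neutralizing antibodies, which favor closed Env.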